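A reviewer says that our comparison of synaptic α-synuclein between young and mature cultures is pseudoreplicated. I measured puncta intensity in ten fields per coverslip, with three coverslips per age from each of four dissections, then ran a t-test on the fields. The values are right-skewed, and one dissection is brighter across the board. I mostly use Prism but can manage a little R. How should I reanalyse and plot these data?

The reviewer is right: your independent unit is the dissection, so n is four. I would run a paired t-test on log-transformed dissection summaries, which you can do in Prism.

1. Take the background-subtracted mean puncta intensity for each field and log-transform it to reduce the skew.
2. Average the ten log values for each coverslip, then the three coverslips, giving one value per age per dissection.
3. Enter these as two columns with one row per dissection, and run a two-tailed paired t-test. Keep the bright dissection, since pairing on the log scale cancels its overall brightness.
4. Back-transform the mean difference and its 95% confidence interval, and report this fold change with the exact p-value.
5. Draw a SuperPlot on a log axis, with faint field values coloured by dissection and the four pairs of geometric means overlaid and joined by lines.

If the reviewer wants a mixed model, use lmerTest in R with unique coverslip IDs: `lmer(log(intensity) ~ age + (1|dissection) + (1|dissection:age) + (1|coverslip), data = d)`. With your balanced design, it should give much the same answer.

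Avoid the Wilcoxon test, which cannot give a two-sided p below 0.125 with four pairs. If the interval is too wide to support your claim, more dissections will help far more than extra fields.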